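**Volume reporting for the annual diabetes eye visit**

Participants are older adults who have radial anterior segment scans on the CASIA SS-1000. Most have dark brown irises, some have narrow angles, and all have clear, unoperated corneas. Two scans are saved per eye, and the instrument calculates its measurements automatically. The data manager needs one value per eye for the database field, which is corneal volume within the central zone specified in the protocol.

Automatic outlines need routine correction when the quantity is iris volume, because pigment obscures the root and the pupil margin blends with the lens. This field concerns the central cornea, which the beam crosses before it meets any iris pigment. The standard readout is therefore appropriate.

1. Confirm that each scan is centered and free of blinks, lid shadows and movement, since these can distort the corneal surfaces. Repeat any that fail.
2. Give the front and back corneal lines the usual quick check. Both surfaces are normally distinct in a clear cornea.
3. Verify the zone diameter against the protocol, because a wider zone contains more tissue.
4. Export the automatic corneal volume from both scans and average the two, which reduces random variation.
5. Enter that average without adjustment. Retracing the iris would leave it unchanged, and offsets intended for the iris or anterior chamber do not apply to the cornea.
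6. Record the eye, zone diameter and software version so that next year's value can be compared fairly.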